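When is a mutant a fair blank? Starved Zymomonas bacteria make ATP after an acid pulse, while cells lacking the catalytic part of ATP synthase do not. Yet those cells also respond poorly to glucose, which needs no synthase. Nobody knows why, but subtracting their trace may overstate the synthase's contribution.

In general, a comparison with a mutant measures everything the mutant has lost, whether intended or not.

Exercise.

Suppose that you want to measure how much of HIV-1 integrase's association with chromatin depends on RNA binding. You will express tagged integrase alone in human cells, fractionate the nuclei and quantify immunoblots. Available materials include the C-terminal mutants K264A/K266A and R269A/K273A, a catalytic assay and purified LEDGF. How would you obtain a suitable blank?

Solution. Subtracting a mutant's signal assumes that only RNA binding is missing. Either double mutant corresponds to the synthase deletion, and its additional loss is known: the same residues bind INI1/SMARCB1, a chromatin-remodelling subunit. Any association through INI1 would be counted as RNA-dependent, inflating the estimate. Folding, catalysis and LEDGF binding don't report on that contact.

The equivalent of the glucose test is therefore an INI1 assay. Measure each candidate domain's binding to INI1 residues 183–304 and to TAR RNA at about 100 mM NaCl. For each partner, calculate (mutant − background)/(wild type − background). Accept a blank only if RNA binding is lost while the INI1 value stays near one. Expect both double mutants to fail, and in that case leave RNA's share unquantified.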